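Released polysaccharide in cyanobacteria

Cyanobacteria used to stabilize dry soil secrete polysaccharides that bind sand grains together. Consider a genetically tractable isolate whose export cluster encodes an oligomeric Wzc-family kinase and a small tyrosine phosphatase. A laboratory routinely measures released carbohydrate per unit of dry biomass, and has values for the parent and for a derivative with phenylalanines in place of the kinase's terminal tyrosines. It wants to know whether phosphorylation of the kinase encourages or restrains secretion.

Labeling the derivative "unphosphorylated" could give an answer with the wrong sign. The hydroxyl of an unmodified tail tyrosine can help fasten one subunit to its neighbor. Adding phosphate disrupts this contact, but so does removing the hydroxyl. A protein with no phosphate on its tail may therefore act as though it were phosphorylated.

The essential precaution is to shift phosphorylation while preserving the tail.

1. Find the catalytic Walker A lysine by alignment and replace it with alanine. A gene deletion is unsuitable because even an inactive kinase may be needed for export.
2. In a second strain, delete the phosphatase. Replacing its catalytic cysteine with serine is an alternative, although the two changes may differ in severity.
3. Put both mutations into a third strain. It should behave like the first if the phosphatase acts by reversing this kinase's work.
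4. Quantify polymer in replicate cultures of these strains and the parent. Judging sliminess by eye can miss an increase.
5. Blot for the kinase and for phosphotyrosine. Verify inactivation by comparing the third strain with the second, since an active phosphatase can erase even the parent's signal. Kinase abundance may fall while secretion rises.

Increased secretion with the inactive kinase, together with decreased secretion without the phosphatase, indicates that phosphorylation restrains production. The converse indicates stimulation. A decrease in both is compatible with a need for cycling, but also with protein loss or defective nucleotide binding.

Now return to the phenylalanine derivative, and accept it as an unphosphorylated mimic only if it agrees with the inactive kinase. Otherwise, compare the proteins' oligomer sizes by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, because the recombinant protein may already carry phosphate.

Evidence for this reversal is narrow, and its structural explanation is indirect. Establish the direction in each isolate, remembering that these strains also affect any other targets of the kinase.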